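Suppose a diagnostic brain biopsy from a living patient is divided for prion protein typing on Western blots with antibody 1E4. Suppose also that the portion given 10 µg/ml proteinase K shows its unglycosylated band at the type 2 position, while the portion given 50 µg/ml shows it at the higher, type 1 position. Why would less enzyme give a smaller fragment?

A band requires both survival through digestion and antibody binding, so its position can depend on dose. In autopsy brain, 1E4 shows type 1 near 19 kDa at 5–10 µg/ml and mainly at 21 kDa above 25 µg/ml. Protease-sensitive abnormal protein can also give the lower band. Perhaps 1E4 prefers a short fragment that extra enzyme destroys, though that is untested.

Biopsies lie outside the established setting, but take the same precaution. Type only above 25 µg/ml, where blankness cannot exclude disease. With correct type 1, type 2 and negative controls, follow the dominant band and report predominantly type 1.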